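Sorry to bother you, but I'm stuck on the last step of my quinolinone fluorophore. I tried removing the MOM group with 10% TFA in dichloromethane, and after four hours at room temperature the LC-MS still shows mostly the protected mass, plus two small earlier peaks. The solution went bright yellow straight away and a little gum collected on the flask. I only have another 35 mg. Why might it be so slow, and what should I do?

My best bet is that your MOM is on the quinolinone nitrogen, where it is much harder to remove than from oxygen. Four hours in 10% TFA would often be too mild. The instant yellow is probably just protonation of the fluorophore, and the gum is probably a salt, whose precipitation slows things further.

Keep the 35 mg back, since your first batch should be recoverable. Evaporate it, dissolve everything including the gum in acetonitrile and water or DMSO, and repeat the LC-MS, because the product may be concentrated in the gum. Check the early peaks against the starting mass:

- A loss of 44 is your product.
- A loss of 14 suggests the N-hydroxymethyl intermediate, which usually sheds formaldehyde with dilute ammonia in methanol.
- A loss of 32 can arise in the ion source, so it doesn't establish cleavage.

Your starting material's carbon NMR will locate the MOM, with the methylene near 73 ppm on nitrogen or 90 to 95 ppm on oxygen. Then test 1 mg portions of recovered material:

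- For N-MOM, try TFA and water (9:1) at 50 to 60 °C, checking at one hour, four hours and overnight. This should dissolve the salt and supplies water for hydrolysis.
- For O-MOM, or if TFA stalls, try equal volumes of 6 M HCl and dioxane, starting at room temperature and warming to 60 °C if needed.
- As a fallback, use about three equivalents of boron tribromide in dry dichloromethane, from −78 to 0 °C, provided there is no aryl methyl ether you need to keep.

Apply the best conditions to the recovered batch first. Evaporate the acid, treat with ammonia if the hydroxymethyl compound remains, then dilute with water and adjust to about pH 7. Free quinolinones are often poorly soluble, so collect any solid, including at the interface, and check each layer under a UV lamp before discarding it.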